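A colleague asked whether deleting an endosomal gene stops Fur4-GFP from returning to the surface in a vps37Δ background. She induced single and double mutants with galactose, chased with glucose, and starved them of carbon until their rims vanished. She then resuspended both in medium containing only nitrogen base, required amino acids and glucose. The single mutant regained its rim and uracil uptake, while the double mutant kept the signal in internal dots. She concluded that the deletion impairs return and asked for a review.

Her reading is sound. A failure to recover would be misleading if cycloheximide had been added to restrict the experiment to existing protein, because that drug holds endocytosed Fur4 inside even vps37Δ cells. Her refeeding medium contained only nutrients, and she limited synthesis by repressing the promoter. The drug's block therefore cannot explain the difference, and the experiment needs no redesign.

She also chose the right positive control. The single mutant shows that her conditions allow return, which wild-type cells could not have shown because they send the permease to the vacuole.

She can finish the analysis in the ordinary way. For each strain, she should divide uptake at every refeeding time by that strain's uptake before starvation and multiply by 100. She should plot those values for independent cultures and place matching images alongside them, using identical display settings. Restoring the deleted gene on a plasmid is the usual confirmation that it is responsible. Her conclusion can stand as impaired return of Fur4 in the vps37Δ background under these conditions.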